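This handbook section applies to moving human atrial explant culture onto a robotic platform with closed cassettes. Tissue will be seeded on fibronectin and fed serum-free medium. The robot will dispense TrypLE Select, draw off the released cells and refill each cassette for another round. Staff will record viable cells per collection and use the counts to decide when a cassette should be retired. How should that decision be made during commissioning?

Do not retire tissue on a low second count alone. In dishes inside an isolator, serum-free atrial explants on fibronectin give a normal first harvest and then very little, even while cells can still be emerging. Recoating gives a robust second harvest there. The enzyme probably strips the original coating, which serum-free medium does not replace. The failure does not occur in every setup, so on this platform recoating is something to test if yields drop.

1. Compare the first and second viable counts under the ordinary program. If repeat yields hold up, keep plain refeeding, because there is nothing to correct.

2. If they fall, inspect the growth surface before discarding tissue. Aggregates or bare plastic should raise suspicion of poor adhesion, since emerging cells can appear to lose their grip and return to the explant.

3. Divide the next specimen equally across replicate cassettes and take the first harvest normally. Using one specimen keeps donor differences out of the comparison.

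4. Immediately after collection, cover the culture surface in half the cassettes with 10 µg/mL fibronectin in saline for 30 minutes. This is the essential step, because it supplies a fresh surface for the next cells to hold. Do it even if the first outgrowth was firmly attached, as good initial growth also precedes the collapse in isolator dishes.

5. Replace the solution with complete serum-free medium and continue culture. The saline is only for the coating period, and the explants need medium to keep growing.

6. Give the other cassettes fresh medium alone. They show what the unmodified program can produce.

7. Harvest both sets after the same interval and compare viable cell counts. Equal timing prevents longer growth from being mistaken for a benefit.

Where the recoated cassettes yield better, program the robot to apply fibronectin after the first collection.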